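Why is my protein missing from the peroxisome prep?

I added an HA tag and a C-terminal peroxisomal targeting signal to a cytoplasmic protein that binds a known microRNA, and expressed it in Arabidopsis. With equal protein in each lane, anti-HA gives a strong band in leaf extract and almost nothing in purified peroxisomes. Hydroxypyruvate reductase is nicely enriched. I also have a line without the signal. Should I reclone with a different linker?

Check the RNA before you reclone. An HA-tagged protein can deliver cargo efficiently and still be barely detectable in peroxisomes, because its abundance there depends on survival and retention as well as import. Even an antibody against the protein itself may give a weak band. Degradation or export could explain this, but neither is proven, and the evidence is thin enough that each fusion needs testing.

Purify peroxisomes from both lines in parallel, using about 20 grams of fresh, never frozen, leaves per sample, and recover RNA and protein. Probe for your microRNA across biological replicates. Import is supported if it appears in peroxisomes only when the signal is present, provided both lines contain it in total extract and give comparable marker recovery.

Blot the fusion separately from the marker. Run a loading series, use more peroxisomal protein for the fusion, and report both amounts.

If the microRNA arrives, keep your construct. If neither RNA nor protein shows up, import remains unproven, and a buried C-terminus is then worth considering.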